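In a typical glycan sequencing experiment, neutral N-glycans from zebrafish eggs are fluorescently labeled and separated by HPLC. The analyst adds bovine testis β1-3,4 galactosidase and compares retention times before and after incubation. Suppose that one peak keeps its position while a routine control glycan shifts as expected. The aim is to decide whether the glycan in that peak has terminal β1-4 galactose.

**1. Most people would first add α1-3,4 fucosidase and digest again. Does continued immobility prove absence?**

No. These glycans can end in Galβ1-4Gal, which resists the bovine enzyme and also protects the antenna's fucose.

**2. Why doesn't the working control settle it?**

It demonstrates cleavage of galactose from GlcNAc, leaving cleavage from another galactose untested.

**3. What should the analyst do?**

Record "resistant, unresolved," and look for extra antenna hexoses by LC-MS and MS/MS. Establish linkage with a β1-4-specific enzyme validated on that ending, authentic standards, or methylation analysis and NMR.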